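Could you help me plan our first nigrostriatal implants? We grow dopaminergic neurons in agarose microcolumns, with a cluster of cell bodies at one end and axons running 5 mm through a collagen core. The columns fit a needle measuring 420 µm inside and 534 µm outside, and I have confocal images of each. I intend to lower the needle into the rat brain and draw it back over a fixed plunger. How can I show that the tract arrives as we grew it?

Brain tissue can push into a 420 µm bore during descent, squashing a soft tract lengthwise before release begins. Your fixed plunger protects only the release, so cover the tip with a breakaway sheath.

Use polyurethane tubing of 559 µm inner and 686 µm outer diameter, long enough to grip above the skull, with bare shaft above it. Heat-seal one end, trim the seal to 0.5 mm, and make three lengthwise cuts through it. Adjust these in a gel phantom until the tip survives insertion but tears with a gentle pull.

Load the column, add the sterile sheath, open the dura, and descend fully. Clamp the needle, pull the sheath up to tear it, and only then withdraw both over the stationary plunger.

Euthanise a few rats immediately. Immunolabel and clear 2 mm slabs containing the track, then compare them with your images, looking for a distinct cell cluster and full-length axons. This check matters because support for the sheath is limited and qualitative, and it enlarges the track's cross-section by about two thirds.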